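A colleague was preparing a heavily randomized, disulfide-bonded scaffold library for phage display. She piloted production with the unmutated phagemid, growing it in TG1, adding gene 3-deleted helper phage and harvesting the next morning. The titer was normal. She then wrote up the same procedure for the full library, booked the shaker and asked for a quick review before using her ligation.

Move library production into F-negative cells that carry the helper as a plasmid, and deliver the library by electroporation. Her pilot contained no randomized variants, so it cannot exclude a library yield that is orders of magnitude lower. Variants that harm the host may spread through an F-positive culture as newly released particles infect other producers.

She can test the need cheaply by superinfecting the parent, the library and a mixture. Good library yields would justify her original plan. If the mixture makes far less than its parent cells should, the library is suppressing them. That would not prove reinfection, which remains a hypothesis with little evidence behind it.

To switch, she should establish kanamycin-resistant, gene 3-deleted helper DNA in DH5alpha and make those cells electrocompetent. Her ligation still goes into TG1, grown without helper, to provide a purified plasmid pool. She then electroporates that pool into the prepared DH5alpha. For N equally represented clones and T transformants, expected retention is 1 − exp(−T/N), making threefold coverage sufficient for about 95%. This transfer could bottleneck a very large library.

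Following recovery, the culture grows overnight at 32°C in a non-baffled flask containing 50 µg/mL ampicillin and 70 µg/mL kanamycin. She should spin it down and titer the supernatant on TG1, looking for 10^10 to 10^11 ampicillin-resistant cfu/mL and over 1,000-fold fewer kanamycin-resistant helper particles.

Multiplying titer by input volume and dividing by N gives copies per clone. With several hundred or more, she can buffer, block and pan the supernatant, skipping PEG as a precaution against aggregation. A much larger library may need concentrating. After every selection, she should infect TG1 with the output, extract plasmid and electroporate the producer cells again.

Finally, sequencing the pool on both sides of packaging will reveal lost diversity. Even an excellent titer leaves folding and display unverified.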